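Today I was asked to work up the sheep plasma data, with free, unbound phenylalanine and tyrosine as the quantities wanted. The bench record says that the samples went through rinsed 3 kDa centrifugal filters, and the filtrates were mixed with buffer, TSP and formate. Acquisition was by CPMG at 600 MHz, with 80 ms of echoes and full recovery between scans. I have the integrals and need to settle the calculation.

Would protein be hiding any signal here? In whole plasma it would, because rapidly exchanging metabolites lose CPMG intensity and broaden, and I would use their excess widths to estimate totals.

But these tubes held 3 kDa filtrates. Albumin stayed above the membrane with whatever it carried, and the unbound fraction is what I was asked for. There is no binding loss to correct, and TSP is usable. I'll divide each area per proton by TSP's area per proton, multiply by the TSP concentration and dilution factor, and report ultrafiltrate concentrations as usual.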